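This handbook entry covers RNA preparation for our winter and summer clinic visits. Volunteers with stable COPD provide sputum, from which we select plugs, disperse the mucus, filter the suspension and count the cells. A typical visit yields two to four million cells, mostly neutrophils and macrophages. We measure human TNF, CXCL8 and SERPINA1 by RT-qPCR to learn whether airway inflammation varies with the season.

Vortex the cells with small ceramic beads in lysis buffer before they reach the gDNA eliminator column. Sputum bacteria probably survive buffer and shredder columns, and DNA removal works only on released DNA. Their leftover DNA inflates absorbance, so you add too little RNA to reverse transcription.

1. Prepare aliquots of about one million cells, because larger loads need separate validation.
2. Add 350–600 µL of Buffer RLT Plus from the RNeasy Plus Mini kit, allowing for liquid that the beads retain.
3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the decisive step, because it breaks bacterial walls. Glass beads of 3 mm leave some DNA behind.
4. Centrifuge at 12,000 × g for 1 minute to settle beads and debris.
5. Pass the supernatant through the eliminator column and purify RNA from the flow-through. Do not substitute TRIzol, Direct-zol or NucleoSpin TriPep, which can leave DNA even after beads. For degraded samples, consider the kit's total RNA variant, which keeps fragments under 200 nucleotides.
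6. Omit DNase. One hour is insufficient for contaminated extracts, overnight or longer digestion risks degradation, and repeated rounds raise Ct values and can remove a third to a half of total nucleic acid.
7. Check split samples, prepared with and without beads, by universal bacterial PCR on RNA that has not been reverse transcribed. Human-gene controls cannot reveal bacterial DNA. First test the polymerase without template, since some enzymes contain it.
8. Assess integrity with roughly 75 and 400 bp amplicons from one human housekeeping transcript, because bacterial RNA confounds integrity numbers. Calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, larger gaps mean more degradation.

The evidence is limited to stable COPD, and an absent band means only that DNA is undetectable. Validate lavage or heavily infected sputum separately.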